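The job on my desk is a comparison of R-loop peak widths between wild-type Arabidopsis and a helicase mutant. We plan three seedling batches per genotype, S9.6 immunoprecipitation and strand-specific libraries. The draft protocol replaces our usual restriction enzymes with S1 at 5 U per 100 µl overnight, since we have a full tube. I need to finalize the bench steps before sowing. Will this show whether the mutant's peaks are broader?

Dropping the restriction enzymes makes sense, since widths would largely reflect the spacing of their sites. The full tube is a bad reason to pick the replacement, though. At that dose, S1 enriches established Arabidopsis peaks relatively weakly and departs substantially from the restriction-based profile. I'd be comparing genotypes on a poor map, and replication wouldn't repair it.

Mung bean nuclease at the identical dose tracks that profile closely and resolves the strands well. Paired with sonication, it also frees most of the map from restriction-site bias.

All six preparations will therefore get 5 U of the TaKaRa mung bean enzyme per 100 µl, overnight at 37 °C. I'll extract with phenol-chloroform, shear to about 250 bp, immunoprecipitate, and make single-stranded DNA libraries. Aliquots given RNase H beforehand should lose their peaks.

Sonication may be what fixes the ends of the peaks, so I'll shear both genotypes alike and report relative peak widths without calling them exact loop lengths. I'm crossing out S1 and writing in mung bean nuclease.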